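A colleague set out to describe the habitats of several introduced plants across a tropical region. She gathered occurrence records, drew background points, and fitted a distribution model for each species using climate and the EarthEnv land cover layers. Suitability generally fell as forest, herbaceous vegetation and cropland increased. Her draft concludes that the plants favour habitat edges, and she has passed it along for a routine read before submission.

Most people would first read those curves as responses to percentage cover, as she did. However, EarthEnv merges several classified maps, and its scores also reflect how well they agree. Where they conflict, every class gets a modest score, so plants recorded there seem to avoid everything.

Before submitting, she should tabulate response directions across species to see whether any class rises. The essential check is then to compute C = max(p1, ..., pK), the largest class score in each pixel, excluding open water but including land classes left out of the models. She should map C beside suitability and compare presences with background points. The background is the yardstick, since no accepted cutoff exists.

If suitable sites have low C, the edge claim should become, "Suitability peaked where land cover was uncertain." Edges remain possible, but misclassification and vegetation that fits no class look identical, and separating them takes field data or independent, finer imagery. If presences have high C and a plausible class rises, a habitat statement is much safer.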